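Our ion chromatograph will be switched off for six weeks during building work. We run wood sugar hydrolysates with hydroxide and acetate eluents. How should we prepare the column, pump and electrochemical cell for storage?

Store the column capped in its recommended storage eluent, the pump flushed with water, and the cell dry, with its reference electrode kept wet separately.

With the cell off and disconnected, wash the guard and column with your strong acetate eluent, then 200 mM NaOH, for about 30 minutes each at normal flow. Equilibrate in the storage solution specified in the column manual, commonly dilute hydroxide, and plug both ends tightly. Keep them away from frost and the building work.

Fit a union in their place and flush every channel with ultrapure water, then pump for 30 to 60 minutes at 1 mL/min. Include the injector, needle and seal wash, since dried salts damage seals. Empty the eluent bottles, cap the lines and cover the instrument once it is off.

Rinse the cell with water and store the working electrode clean and dry. Put an Ag/AgCl reference electrode in its storage cap with saturated KCl, never water, and check the level midway if you can.

At restart, flush with fresh water and make new eluents before reconnecting the column. Wash it to waste, reconnect the cell, calibrate the reference and allow several hours for the baseline to settle. Run a sugar standard before shutdown and record the backpressure, so that you have a benchmark.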